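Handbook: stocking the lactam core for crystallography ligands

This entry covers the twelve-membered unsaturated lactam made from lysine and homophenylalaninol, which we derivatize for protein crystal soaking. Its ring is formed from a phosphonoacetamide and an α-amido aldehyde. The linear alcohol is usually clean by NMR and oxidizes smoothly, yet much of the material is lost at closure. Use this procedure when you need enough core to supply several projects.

1. Install 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen first, because it promotes closure from there. Warm Nα-Cbz-lysine, 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight, then filter off the product.
2. Add the phosphonate to that nitrogen using diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane. Acylating earlier would prevent the reductive amination.
3. Couple unprotected homophenylalaninol with PyAOP/DIPEA. Resist folding the chain with Dmb on this amide, since you may get no ring at all. Crowding of the neighboring aldehyde is the presumed reason. Evidence is limited, so pilot each new substrate.
4. Generate the aldehyde with Dess–Martin periodinane (1.2 equivalents, dichloromethane, 90 minutes). Thiosulfate and bicarbonate washes remove oxidant and acid.
5. Drip it over two hours into THF containing Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents). Finish around 5 mM to limit dimerization, and stir overnight at room temperature.
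6. Verify the monomer by mass and the E-alkene by its roughly 15 Hz coupling.
7. Cleave Dmb and Cbz in 9:1 TFA/thioanisole (50 °C, four hours), because aqueous TFA/triisopropylsilane leaves a stubborn N-benzyl impurity.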